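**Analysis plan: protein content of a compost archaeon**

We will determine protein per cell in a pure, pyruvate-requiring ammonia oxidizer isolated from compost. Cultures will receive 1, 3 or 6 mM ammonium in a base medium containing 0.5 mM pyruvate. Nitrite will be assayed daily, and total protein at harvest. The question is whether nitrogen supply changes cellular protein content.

Pyruvate will be adjusted to 0.5, 1.5 and 3 mM, respectively, to equal half the ammonium. Peroxide scavenging depletes it, so a fixed dose could halt division in the richer cultures while oxidation continued. Cell numbers inferred from nitrite would then be inflated, making protein per cell falsely low. We will therefore divide protein by direct harvest counts. Because the ratio is provisional and comes from *Nitrososphaera viennensis*, we will also count during growth. Flat counts with rising nitrite will trigger additional pyruvate and a recount.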